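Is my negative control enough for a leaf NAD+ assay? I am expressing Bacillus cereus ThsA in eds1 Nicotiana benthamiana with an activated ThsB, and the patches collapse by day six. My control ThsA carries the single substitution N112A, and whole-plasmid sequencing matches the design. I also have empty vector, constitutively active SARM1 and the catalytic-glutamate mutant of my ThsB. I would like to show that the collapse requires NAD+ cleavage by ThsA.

Keep N112A as your negative control and run the ordinary comparison. Mutant ThsA controls become risky when the substitution is in the SLOG pocket. That domain appears to restrain the enzyme as well as bind the signal, so a change such as R371A can raise activity and kill leaves without any ThsB. Your only substitution disables the catalytic site and leaves SLOG intact, so that concern does not apply.

1. Check activated ThsB alone. If it lowers NAD+ or damages tissue, dilute it until it does neither. This can take an OD600 below 0.01.

2. Prepare wild-type ThsA and N112A, each alone, with active ThsB and with dead ThsB. Add empty-vector and SARM1 patches to show what healthy and depleted tissue look like.

3. Use OD600 0.4 for each ThsA strain and the same chosen density for both ThsB strains. Bring every mixture to 0.8 with empty vector. Replicate across plants and rotate the patch positions.

4. Harvest equal leaf areas at about 40 hours and assay NAD+. Blot parallel samples to confirm that the two ThsA proteins accumulate comparably.

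5. Follow ion leakage from day three, and score unsampled patches for death on day five or six.

6. Compare wild type with N112A in the presence of active ThsB. If strong depletion and collapse occur only with wild type, conclude that they require ThsA's NADase activity. If wild-type patches with dead ThsB also survive and retain more NAD+, the response depends on signal production too.

Expect wild-type ThsA alone to lower NAD+ mildly without killing the patch. That is its normal resting activity and does not undermine your conclusion. The constructs you already have are sufficient for this question.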